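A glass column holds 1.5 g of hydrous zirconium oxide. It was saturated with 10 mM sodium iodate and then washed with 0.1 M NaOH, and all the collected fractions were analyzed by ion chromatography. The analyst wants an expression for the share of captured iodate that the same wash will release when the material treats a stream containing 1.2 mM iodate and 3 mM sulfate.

Most people would reuse the measured residue. However, uptake q comprises a releasable part and a resistant part s, so recovery is R = 1 − s/q. Reuse assumes that either s or s/q is constant, and neither is. Moving from concentrated pure iodate to dilute iodate with sulfate cuts q severalfold, while s falls almost to zero, perhaps because sulfate blocks irreversible binding. Thus R approaches one.

Both terms must therefore come from the real stream. Saturate fresh oxide with it, obtain q from iodate fed minus iodate passed, rinse, and strip exhaustively. The amount released is q − s, and dividing by q gives R.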